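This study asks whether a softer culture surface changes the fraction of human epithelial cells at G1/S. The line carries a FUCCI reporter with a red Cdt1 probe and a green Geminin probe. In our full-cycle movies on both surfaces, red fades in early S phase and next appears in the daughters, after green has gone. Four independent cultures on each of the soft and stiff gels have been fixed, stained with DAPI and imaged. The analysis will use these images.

**Basis for scoring.** Two-color nuclei are ambiguous when a reporter's Cdt1 probe returns before division. Axolotl FUCCI can behave this way, showing both colors at G1/S and again at G2/M through mitosis. Separating those groups takes an EdU pulse that outlasts G2 plus M and ends at fixation, which leaves G1/S cells unlabeled and G2/M cells labeled. Findings differ among laboratories, so anyone adapting this plan should check their own construct by tracking live cells through a whole cycle.

Our movies already supply that check. On both surfaces, red stays off until after division, so the colors overlap only once. We will use conventional scoring on the existing images, with no EdU labeling.

**Procedure.**

1. We will code the image files to hide the surface type and outline nuclei in the DAPI channel.
2. We will set red and green thresholds against background and apply the same rule to both conditions.
3. We will identify mitoses by condensed chromatin and count them separately.
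4. We will score the other nuclei as G0/G1 if red only, G1/S if both red and green, and S/G2 if green only.
5. We will list nuclei with neither color as unassigned. If there are more than the movies lead us to expect, we will investigate silencing or signal loss during fixation.
6. For each culture, we will divide the number of double-positive nuclei by the total number of nuclei to obtain the G1/S fraction.
7. We will report the difference between surfaces with a confidence interval, treating cultures as the replicates.

**Interpretation.** The outcome is the share of cells at G/1S when the cultures were fixed. One such fraction establishes neither proliferation rate nor synchrony, so any claim about those will need a time course.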